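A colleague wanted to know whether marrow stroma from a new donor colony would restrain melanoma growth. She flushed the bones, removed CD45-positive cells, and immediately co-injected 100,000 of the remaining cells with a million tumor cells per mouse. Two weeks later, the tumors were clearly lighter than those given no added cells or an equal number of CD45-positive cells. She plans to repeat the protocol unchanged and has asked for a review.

Her plan is sound. Dose becomes a concern when plentiful stroma yields a null result, because suppression can dwindle at equal numbers and disappear at two stromal cells per tumor cell. The remedy then is to drop to about one per ten. She is already at that ratio and sees an effect, so nothing needs correcting. She should repeat the experiment with a fresh isolation and the same controls. Since findings differ among laboratories, that repeat is also the right check that the effect holds in her hands.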